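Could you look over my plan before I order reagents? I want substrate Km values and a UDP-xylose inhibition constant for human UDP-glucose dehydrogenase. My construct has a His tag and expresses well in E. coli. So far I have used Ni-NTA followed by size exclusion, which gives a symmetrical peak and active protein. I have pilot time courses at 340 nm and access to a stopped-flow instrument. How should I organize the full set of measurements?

Begin with a new preparation, because your uninhibited control probably contains an inhibitor already. The host metabolite UDP-4-keto-xylose resembles UDP-xylose and stays bound through size exclusion. It produces a lag and raises both apparent Km values, especially that for NAD+, while leaving maximal activity nearly normal.

1. Make a base buffer of 50 mM Na/K phosphate, pH 7.8. Rinse the loaded column to baseline with three successive versions, containing 300 mM NaCl plus 5 mM imidazole, then 1 M NaCl, then 10% glycerol.
2. Release the metabolite with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. This is the decisive step. Prepare around 20 column volumes, but let the passing of the 260 nm peak tell you when to stop. Omit glycerol here, as it complexes borate and acidifies the buffer. The wash is established for cobalt and should carry over to Ni-NTA, so check your fractions for escaping protein.
3. Recover the enzyme in base buffer with 300 mM imidazole, and dialyze thoroughly.
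4. Measure the spectrum of an imidazole-free portion near 7 mg/mL. After boiling it for one minute, cooling and centrifuging, measure the supernatant. With readings normalized to 1 cm, occupancy equals [supernatant A262/9,820]/[(original A280 − supernatant A280)/50,600]. Anything clearly above zero calls for more borate washing.
5. In the stopped flow, use 100 nM enzyme, 400 µM UDP-glucose and 5 mM NAD+ at 25 °C and pH 7.5. NADH should accumulate without delay. Preincubating for five minutes with 1 µM UDP-xylose should reinstate the lag.
6. Collect your substrate curves, allowing for slight negative cooperativity with NAD+.
7. For inhibition, take steady-state rates after the lag and before 10% of the substrate is consumed. Fit at least three UDP-glucose curves at different inhibitor levels globally to the Hill equation, with apparent Km = Km(1 + [I]/Ki) and a separate Hill coefficient for each. Expect a Ki of roughly 0.4 µM.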